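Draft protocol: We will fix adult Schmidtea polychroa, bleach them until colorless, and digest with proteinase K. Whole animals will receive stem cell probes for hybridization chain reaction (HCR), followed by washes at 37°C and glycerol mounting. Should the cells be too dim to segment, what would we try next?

Comments: Pigment is the obvious worry, but your animals will be colorless. Their bulk remains, and assays underreport whatever is enclosed in dense material. Coarsely ground kidney stones can culture negative, probably because microbes stay locked inside. Here the traffic runs inward, and I suspect that poorly reached stem cells would be scored as missing.

In S. mediterranea, proteinase K chiefly improves penetration, whereas DEEP-Clear S1 solution improves both depth and brightness, perhaps by loosening tissue. Your species needs its own test.

1. After bleaching, give S1 for 30 minutes at 37°C. Omit digestion, which adds nothing to it in S. mediterranea.
2. Run digested and untreated animals alongside.
3. Wash probes out at room temperature, which triples signal in that relative, and include irradiated negatives.
4. Retain glycerol, as Scale S4 destroys the signal.
5. Compare cell intensities in deep planes at fixed settings.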